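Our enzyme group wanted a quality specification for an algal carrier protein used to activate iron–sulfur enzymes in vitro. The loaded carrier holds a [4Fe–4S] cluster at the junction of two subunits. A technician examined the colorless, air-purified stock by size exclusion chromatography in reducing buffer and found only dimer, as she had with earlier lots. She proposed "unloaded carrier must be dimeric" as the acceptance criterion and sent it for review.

This criterion could select for blocked carrier and reject the form we want. Lack of color shows that the cluster is absent, but its cysteines may be gripping another metal, such as zinc from the medium. Reducing buffer would not break that bridge, and lots made alike would be contaminated alike. Approval should wait for the following work.

Most importantly, split a lot and give half a strong chelation: 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, overnight at room temperature. A few minutes in EDTA is no assured replacement. Inject both halves at equal concentration onto one calibrated column, with the buffer degassed and reducing. If the treated half moves to the monomer position, metal was probably holding it together.

Then prepare a reference protein whose junction cysteines are alanines, and verify its fold by circular dichroism. If it runs as monomer regardless of chelation, those cysteines form the bridge. Should the carrier have another cluster site, remove that one independently to test whether the junction is enough.

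Now show that the stripped material can be loaded. Clear out the chelator and, under anaerobic conditions, add 5 mM DTT plus ferric chloride and sodium sulfide at no more than twelvefold excess. Desalt the next morning and repeat the chromatography. Look for color in a restored dimer peak, none in unloaded monomer, and no dimer from the reference protein. A sizable monomer remainder, perhaps half, is normal.

Determine iron and acid-labile sulfide immediately, as the cluster may last only hours even without air. With cluster confined to dimers, the number per dimer is R/(4f), where R is bulk iron per two subunits and f is the dimeric share of the protein. Take away any clusters at other sites to estimate junction occupancy.

Consistent results would justify specifying stripped monomer for activation reactions. A dimer that resists both mutation and proven metal depletion would support her original wording. Because this behavior is not established across carriers, check our own metal content on both sides of the chelation step.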